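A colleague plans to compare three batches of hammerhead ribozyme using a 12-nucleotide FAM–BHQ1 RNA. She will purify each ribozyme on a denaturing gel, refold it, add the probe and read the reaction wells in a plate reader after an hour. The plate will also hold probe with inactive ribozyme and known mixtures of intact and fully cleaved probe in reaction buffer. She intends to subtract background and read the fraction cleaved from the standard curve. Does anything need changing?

Her plan is sound. Extra care is needed when this kind of probe is quantified from denaturing gel bands, where the intact RNA can be over half as bright as its product and must be weighted by a brightness ratio measured in the gel. Here the gel only purifies the ribozyme. The probe stays in solution and is read under the same conditions as its standards, so the curve already captures the relevant quenching. She should subtract the inactive-ribozyme background from samples and standards and use the curve as planned.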